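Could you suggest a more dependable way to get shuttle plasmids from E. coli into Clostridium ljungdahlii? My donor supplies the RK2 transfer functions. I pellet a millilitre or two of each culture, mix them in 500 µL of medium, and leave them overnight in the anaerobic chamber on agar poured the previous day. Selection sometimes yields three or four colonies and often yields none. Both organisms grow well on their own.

Use far more cells and far less water. Fresh agar takes up your suspension poorly, and wet matings transfer less well, probably because the partners are not kept in contact. Only a couple of recipients per million become transconjugants, so small pellets compound the problem.

Prepare rich, antibiotic-free 1.5% agar and age it for two weeks, or keep it inverted and unsealed at 37 °C for one to two days. Make it anaerobic before use.

For each mating, harvest 40 mL of recipient at OD600 0.2–0.3 and 40 mL of donor at 0.2–0.5. Wash the donor in anaerobic medium and combine the pellets in about 100 µL altogether. Spread this and incubate it anaerobically, unbagged, at 37 °C for 12–20 hours, so that it dries completely. Collect the cells in 2–3 mL of medium, embed them in selective 1.5% low-melting agarose at about 37 °C, and allow three to seven days.

The evidence for drying is narrow, so measure your own gain by splitting one mixture between fresh and dried plates.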